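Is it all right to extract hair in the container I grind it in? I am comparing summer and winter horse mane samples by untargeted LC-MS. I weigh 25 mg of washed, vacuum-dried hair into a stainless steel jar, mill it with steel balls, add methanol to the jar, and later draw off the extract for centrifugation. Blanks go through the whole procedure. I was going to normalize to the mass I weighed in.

Untargeted LC-MS detects compounds that solvent takes from the container as well as from the sample. That causes trouble when steel beads scratch plastic tubes, whose contaminants then leach out and can suppress real signals. In that case, you would move the dry powder to a clean tube and weigh it before extraction.

Your jars are steel, so there is no scratched plastic wall to extract. Go ahead and add methanol in the jar, clean it between samples, and filter against your blanks as usual. All the hair is extracted, so starting mass is the correct divisor.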